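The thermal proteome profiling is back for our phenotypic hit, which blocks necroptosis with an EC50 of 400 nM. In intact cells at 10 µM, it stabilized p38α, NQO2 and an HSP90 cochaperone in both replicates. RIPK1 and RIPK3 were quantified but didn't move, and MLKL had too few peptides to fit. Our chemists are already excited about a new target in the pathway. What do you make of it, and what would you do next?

I wouldn't call it a new target yet. NQO2 and p38α are common off-targets of kinase inhibitor scaffolds, and 10 µM is 25 times your EC50. RIPK1 and RIPK3 remain my first suspects, since binding doesn't always shift melting. The flat RIPK3 curve says especially little, as even its standard inhibitor GSK'872 typically gives no shift in cells.

First, run enzyme assays on purified RIPK1 and RIPK3, trusting a negative only if the respective controls, Nec-1s and GSK'872, inhibit. Also blot total and phosphorylated RIPK1, RIPK3 and MLKL after stimulation to locate the block, though inhibiting either kinase can remove phospho-RIPK3. Falling totals suggest chaperone inhibition, while intact MLKL phosphorylation points to MLKL itself or later steps.

Then measure stabilization from 10 nM to 10 µM, including MLKL by western and an inactive analogue. Pursue proteins whose engagement tracks protection, using knockouts and unrelated inhibitors, and ultimately a resistant mutant.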